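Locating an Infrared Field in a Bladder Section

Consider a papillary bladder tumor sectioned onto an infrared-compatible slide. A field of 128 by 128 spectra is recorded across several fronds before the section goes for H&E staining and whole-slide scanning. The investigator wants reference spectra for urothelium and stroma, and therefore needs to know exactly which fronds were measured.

Both images arise from one arrangement of tissue and gaps, seen once through molecular vibrations and once through dye uptake. Their tissue clusters agree only loosely, so mutual information (MI) may be modest even at the correct site. Elsewhere, a spectral cluster that happens to cover glass can yield more. Background-rich positions thus attract the match, whether or not gaps have their own class.

The remedy is to charge for such pairings. Find the infrared gaps by thresholding integrated absorbance before scattering correction, which would disguise them. Find the stained gaps as near-white pixels after subtracting the glass's optical density. At matched resolution, divide the tissue into eight spectral and ten color clusters, and search for the largest restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

MI includes the gap class, b denotes the pixel fraction that is gap in both images, and m denotes the fraction that is gap in one alone. Take α = 0.25, use the same base throughout, and discard the last term if b = 0. Tissue classes may pair however they fit. Accept the placement only if m is low and the fronds' stromal cores coincide.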